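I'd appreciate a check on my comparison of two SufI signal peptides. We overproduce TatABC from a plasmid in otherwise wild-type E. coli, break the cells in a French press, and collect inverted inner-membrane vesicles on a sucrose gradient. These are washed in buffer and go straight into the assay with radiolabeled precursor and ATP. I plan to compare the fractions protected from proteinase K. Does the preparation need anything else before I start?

Tat transport relies on the membrane glycolipid MPIase as well as TatABC and a proton motive force. MPIase runs short when vesicles are rebuilt from detergent extracts or purified proteins, or when altered control of cdsA prevents it from rising with TatABC. Your vesicles are never solubilized and your strain has native cdsA regulation, so use them as they are.

Give each precursor equal amounts of the same vesicle batch. Incubate for 45 minutes at 37°C with 1 mM ATP, 1 mM MgSO4 and a regenerating system, taking earlier samples if you want rates. Treat with 0.5 mg/mL proteinase K for 20 minutes at 25°C, precipitate with trichloroacetic acid, and run the samples beside input standards.

For each construct, add the protected mature and precursor-sized signals and divide by its own input, accounting for loading and any label lost with the signal peptide. The usual twin-lysine, protonophore and detergent-digestion controls should remove protection. Repeat with independent vesicle preparations, and compare the transported fractions just as you proposed.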